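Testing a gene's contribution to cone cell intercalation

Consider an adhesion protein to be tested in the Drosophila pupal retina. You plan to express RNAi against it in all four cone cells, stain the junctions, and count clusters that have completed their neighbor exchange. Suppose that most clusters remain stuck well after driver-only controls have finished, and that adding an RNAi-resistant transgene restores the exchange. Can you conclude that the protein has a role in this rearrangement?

Yes. Trouble arises when uniform depletion looks normal. Hibris knockdown in all four cone cells, for example, has little effect, although knockdown in just those losing contact blocks a sizeable minority of exchanges. A negative result therefore calls for mosaics, scored by which cone and surrounding pigment cells are affected.

Here, depleting the whole quartet has already exposed a defect, and the rescue ties it to the intended gene. You need no mosaics for this claim. Report the failure fractions for control, knockdown and rescue, and conclude that the protein contributes to the exchange.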